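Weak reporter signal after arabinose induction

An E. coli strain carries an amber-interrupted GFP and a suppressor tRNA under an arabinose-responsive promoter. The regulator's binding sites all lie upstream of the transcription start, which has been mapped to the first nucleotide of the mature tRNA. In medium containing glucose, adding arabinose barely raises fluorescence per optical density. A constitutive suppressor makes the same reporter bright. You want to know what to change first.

Change the medium first. Promoter design can disable a suppressor when a transcribed operator remains on the tRNA's 5′ end, and that case calls for a hammerhead ribozyme cutting immediately before the tRNA. Your transcript begins at the tRNA's first nucleotide, so there is no extension to remove.

Treat this as an ordinary induction problem. Glucose suppresses arabinose induction, so regrow the cells with glycerol as the carbon source and titrate arabinose. Compare fluorescence per optical density with that of uninduced cells, keeping the constitutive suppressor as your positive control.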